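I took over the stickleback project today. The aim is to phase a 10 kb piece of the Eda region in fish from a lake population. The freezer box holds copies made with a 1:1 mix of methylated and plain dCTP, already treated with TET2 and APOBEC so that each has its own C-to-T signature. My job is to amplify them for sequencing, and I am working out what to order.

I should order more 5-methyl-dCTP and use it in the PCR too. With plain dNTPs, converted molecules this long may hardly amplify, and the analogue can rescue them. It still pairs with G, so my signatures are safe. I'll try it at 100 µM, with 100 µM dCTP and the other three at 200 µM each, using a uracil-tolerant long-range enzyme that accepts it. The evidence is slim and comes from human DNA, so I'll amplify one fish's sample with and without it and compare the 10 kb bands first.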